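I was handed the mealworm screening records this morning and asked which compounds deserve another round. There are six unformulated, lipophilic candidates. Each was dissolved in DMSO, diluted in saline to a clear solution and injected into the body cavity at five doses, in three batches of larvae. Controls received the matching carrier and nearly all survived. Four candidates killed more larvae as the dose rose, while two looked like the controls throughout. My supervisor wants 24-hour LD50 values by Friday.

Two greasy compounds doing nothing in a plain carrier make me ask whether they reached the insect. That is a real concern with droplets on the cuticle or residues on leaves, where a dissolved compound can seem inactive until a little nonionic surfactant is included. For those assays I would retest with 0.01% Tween-80 in all doses and controls.

These larvae were injected, though. The needle placed the dose beyond the waxy surface, so poor spreading or uptake there cannot explain the survival. I have no reason to request a surfactant repeat.

I will confirm that control mortality is below 10% in each batch, then calculate (T − C)/(1 − C) from the treated and control proportions dead. For the four active candidates, I will fit mortality against log dose and give LD50 values with 95% confidence intervals, provided the doses bracket half kill. I will list the other two as showing no lethality at 24 hours up to the highest injected dose. The table will state the route and carrier, and the four actives will go forward.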